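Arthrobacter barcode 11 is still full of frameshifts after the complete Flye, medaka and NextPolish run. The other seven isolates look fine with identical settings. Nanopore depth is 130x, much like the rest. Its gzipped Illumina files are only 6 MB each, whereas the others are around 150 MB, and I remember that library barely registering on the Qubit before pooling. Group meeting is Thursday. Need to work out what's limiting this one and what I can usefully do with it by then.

Barcode 11 is almost certainly short of Illumina coverage. Two 6 MB files hold roughly 15 to 25 Mb, or about 3x to 6x for an Arthrobacter, so NextPolish has too little evidence to fix the remaining nanopore indels.

Today I'll map the short reads and run samtools coverage and flagstat. Low depth with most reads mapping confirms it. A poor mapping rate would suggest adapter dimer, contamination or a sample swap.

- If the raw signal survives, I'll rebasecall with the super accuracy model, rerun Flye and use the matching medaka model. This could remove most frameshifts on R10.4.1, though R9 will keep some homopolymer errors.
- I'll replace NextPolish with Polypolish and Pypolca, both with --careful, starting from the medaka output, since ordinary polishing can add errors at this depth.
- I'll request a new library from freshly quantified DNA, aiming for at least 50x. Resequencing the failed one would probably add mostly duplicates.

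For Thursday, the assembly should already support taxonomy by ANI, genome structure, plasmids and broad gene content. I'll show short-read depth against pseudogene count for all eight and label this one provisional. If I need better gene models meanwhile, Proovframe can patch a separate copy, but it can hide real pseudogenes, so claims about gene loss wait for the new reads.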